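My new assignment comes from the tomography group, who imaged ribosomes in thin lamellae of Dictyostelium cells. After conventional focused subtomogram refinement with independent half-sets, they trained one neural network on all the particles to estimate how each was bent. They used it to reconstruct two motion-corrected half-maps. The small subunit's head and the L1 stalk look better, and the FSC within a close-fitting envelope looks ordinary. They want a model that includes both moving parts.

These are tilt series, but what matters is that one network shaped both halves. As with 3D Flex in single-particle work, it could have written the same noise into each. The envelope would hide whatever landed outside the ribosome, and correcting for mask effects by noise substitution wouldn't bring that evidence back. I don't know how often this happens in tomography, so I need a direct check.

The conventional average is my control. I'll take unfiltered halves from both reconstructions and obtain FSCs with no mask, then with the same envelope. Each shell's value is Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), with F₁ and F₂ the two Fourier transforms.

The decisive part is the far end of the unmasked plot, up to Nyquist. It ought to settle around zero. If only the network's version shows a ledge, bump or upswing, I'll suspect fitted noise and mark the onset. If the control does likewise, I'll look for a common fault, such as ribosomes picked twice. I'll also compare density and local resolution separately for the large subunit's core, the head and the stalk.

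Suppose the plot is suspect. Then nothing at or finer than the onset is dependable, and the corrected map becomes just a guide for moving parts resolved well short of it. I'll filter it to each part's local resolution or slightly coarser and fit known or predicted protein and RNA structures with distance restraints, ignoring side chains and individual bases. Final refinement of the whole ribosome will use the conventional average, with reference restraints retained.

Suppose instead it is clean and the density really improves. Then the corrected map can be my target, to its local resolution, though I can't declare it free of bias.

Before returning the model, I'll inspect helices in the filtered density and measure model-map FSC against the conventional average. I'll send masked and unmasked plots and state where each map was used.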